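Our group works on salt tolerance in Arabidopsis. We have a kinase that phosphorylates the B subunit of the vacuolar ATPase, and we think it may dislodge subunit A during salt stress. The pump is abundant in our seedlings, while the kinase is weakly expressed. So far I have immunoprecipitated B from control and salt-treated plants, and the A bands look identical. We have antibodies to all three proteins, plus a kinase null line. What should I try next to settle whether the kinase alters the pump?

Immunoprecipitate the kinase and compare the amounts of A and B that accompany it. A scarce kinase can occupy only a sliver of an abundant pump, and your B antibody samples all the rest as well. With a fraction f occupied and a proportion d of those losing A, your band weakens by about f × d. Occupancy of one pump in two hundred would leave the bands looking identical even if every occupied pump lost A.

First, make sure the antibody recovers the kinase equally well from stressed and unstressed seedlings. It should recognize the protein whatever its phosphorylation state.

Next, try a few detergents, with phosphatase inhibitors, to find one that solubilizes the pump while keeping B on the kinase. In this pilot, estimate f as the fraction of input B recovered divided by the fraction of kinase recovered. Treat it as a low estimate, since washing strips some complexes.

Then scale up, allowing milligrams of protein per sample. Process control and salted plants together, with nonspecific IgG and your null line to define background. Blot inputs and eluates for all three proteins, using separate exposures if necessary, and verify that salt leaves input levels alone.

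Finally, calculate A/B and B/kinase. Lower A/B at constant B/kinase means that the kinase's cargo has changed composition. If A and B decline in step, the kinase has merely let go of some pumps. A parallel B pulldown will show whether the effect stays within the bound pool.

Follow up a shift with an inhibitor or an inactive kinase variant. Depleting B, if the plants tolerate it, should also remove A from the eluate. Any activity measurements should include the kinase precipitate.

I am extrapolating from limited work on mammalian Akt, so let the pilot decide whether binding lasts long enough to proceed. Even a clear shift could reflect a preference for unassembled B, and its importance for salt tolerance would need separate testing.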